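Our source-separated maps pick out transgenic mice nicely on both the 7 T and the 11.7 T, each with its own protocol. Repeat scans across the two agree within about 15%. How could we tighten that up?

Start by harmonising the processing, which needs no scanner time. Use the same effective resolution, masks, reference region and algorithm, and scale the relaxometric constant with field, making it about 1.67 times larger at 11.7 T. Trim the echo trains to cover similar dephasing, so 30 ms at 7 T pairs with 18 ms at 11.7 T.

In fixed, plaque-bearing cortex, coarser voxels blur plaques and can raise paramagnetic values while lowering diamagnetic magnitude. If voxel sizes differ, crop the finer scan's k-space, rerun everything and see whether agreement improves.

For new scans, match voxel size, orientation and temperature, and measure R2 at each field.

Then plot paired differences against their means for six to ten mice spanning both genotypes. A consistent bias can be calibrated out, separately for each component, and checked on other animals. If it's mostly scatter, same-scanner repeats will show how much improvement is realistic. Your 15% is already respectable, so balance genotypes across scanners and include scanner as a covariate.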